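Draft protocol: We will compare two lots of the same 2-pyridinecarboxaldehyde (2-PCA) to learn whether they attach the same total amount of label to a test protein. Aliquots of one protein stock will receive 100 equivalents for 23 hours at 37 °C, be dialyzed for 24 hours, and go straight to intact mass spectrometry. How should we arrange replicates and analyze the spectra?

Comments: Variation between protein preparations is the obvious concern, but your single stock removes it.

You are counting additions to a molecule with many potentially reactive groups. Side products mislead when they are credited to one intended structure. With 2-PCAs, lasting adducts can form away from the N-terminus and lysine, depending on the protein, so a single addition can be wrongly called terminal. That is why choosing a site-specific reagent calls for screening.

Your question, however, concerns total attached label. An adduct counts wherever it sits, so learning its position could not change the answer. Proceed as drafted:

1. Run three independent reactions per lot, with identical timing.
2. Alternate the lots during injection.
3. Multiply each form's intensity by its number of labels, sum, and divide by the total intensity, including unmodified protein.
4. Report the difference between lot means with its confidence interval.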